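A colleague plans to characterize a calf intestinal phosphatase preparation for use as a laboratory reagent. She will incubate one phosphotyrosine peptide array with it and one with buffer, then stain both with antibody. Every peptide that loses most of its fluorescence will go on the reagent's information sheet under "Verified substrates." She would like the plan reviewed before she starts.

Fluorescence on these slides reports bound antibody, and its disappearance does not prove that phosphate was removed. With the phosphatase XopH, limited evidence suggests that an inactive mutant may also make spots fade. Her comparison can therefore supply only candidates for the sheet.

She should add a solution assay, treating each candidate, an established substrate and a non-hit chosen at random with the preparation. After stopping aliquots at several times, she can separate the phosphorylated and dephosphorylated forms by HPLC. Approve the plan with that addition, reserving "verified" for peptides that form product.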